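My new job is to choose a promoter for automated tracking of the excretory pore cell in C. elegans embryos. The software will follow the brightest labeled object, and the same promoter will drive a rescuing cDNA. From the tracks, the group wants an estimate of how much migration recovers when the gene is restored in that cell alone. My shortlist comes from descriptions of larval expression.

Larval descriptions cannot settle this. Extra embryonic expression could both mislead the tracker and supply rescue from neighbors. Existing pgp-12 and glt-3 reporters, nominally for the excretory cell, are expressed in other embryonic tissues, and pore promoters might behave similarly. The cleaner 785 bp T28H11.8 fragment marks the excretory cell, so it cannot serve for the pore.

I will image each exact fragment, at working copy number, in whole embryos throughout migration and the gene's period of action. I will choose one confined to the pore cell or, failing that, track mosaics by hand.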